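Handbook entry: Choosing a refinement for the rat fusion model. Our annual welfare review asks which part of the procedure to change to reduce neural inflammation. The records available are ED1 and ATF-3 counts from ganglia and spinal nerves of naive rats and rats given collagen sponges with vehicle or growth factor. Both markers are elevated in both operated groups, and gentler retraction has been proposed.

Blaming retraction now could target the wrong cause, because a vehicle-soaked sponge can attract macrophages to neural tissue without apparent contact.

1. Add animals with identical exposure and nothing implanted, since naive rats cannot separate operation from material.
2. Compare day 7 ED1 densities. Vehicle minus surgery-only estimates what the implant adds, while surgery-only minus naive estimates what gentler handling might address.
3. Read ATF-3 separately, because equally injured groups can accumulate different numbers of macrophages.
4. Choose the refinement from your own contrasts, as evidence on this effect is limited.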